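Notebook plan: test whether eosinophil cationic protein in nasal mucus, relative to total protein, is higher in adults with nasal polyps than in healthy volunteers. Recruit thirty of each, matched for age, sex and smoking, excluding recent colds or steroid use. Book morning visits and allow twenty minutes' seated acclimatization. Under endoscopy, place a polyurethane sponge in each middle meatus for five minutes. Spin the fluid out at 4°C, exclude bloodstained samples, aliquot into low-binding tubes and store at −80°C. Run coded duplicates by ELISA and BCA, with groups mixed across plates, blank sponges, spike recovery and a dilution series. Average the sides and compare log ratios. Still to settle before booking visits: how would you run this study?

Dividing by total protein should remove much of the variation in mucus dilution, but the denominator has its own biology. Polyps leak plasma proteins, even into samples without visible blood, so total protein may be higher in patients. That would tend to reduce their ratio and is unlikely to manufacture an increase. Since your question explicitly concerns eosinophil cationic protein (ECP) relative to total protein, this limits interpretation without invalidating the endpoint.

Polyp mucus may also be more viscous and interfere differently with the ELISA or BCA. Spike recovery and dilution series are the appropriate checks, while blank sponges will reveal interfering material leached from the polyurethane. Eosinophils could release ECP during handling, but brief collection and cold centrifugation before freezing limit that risk. Excluding bloodstained samples reduces the contribution from sampling trauma.

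The assumption I am less sure of is that the sponge returns ECP and bulk protein in the same proportions in both groups. ECP is strongly cationic and sticks to surfaces and mucins. Healthy volunteers may yield smaller volumes with less protein to block binding sites, so an identical sponge could retain a larger fraction of their ECP and exaggerate the difference. Retention in thick polyp mucus could act in the opposite direction. Low-binding tubes do not prevent either loss, and neither a blank sponge nor a spike added after centrifugation would reveal it.

I would run the study as planned with one precaution: make sure your spike recovery includes the collection step. Load sponges with spiked mucus from each group at realistic low and high volumes, then compare the recovered ratios with aliquots that never touched a sponge. Similar recovery would clear you to proceed. I am fairly confident in the design, and think unequal recovery is more likely to distort the size of a large difference than to create one.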